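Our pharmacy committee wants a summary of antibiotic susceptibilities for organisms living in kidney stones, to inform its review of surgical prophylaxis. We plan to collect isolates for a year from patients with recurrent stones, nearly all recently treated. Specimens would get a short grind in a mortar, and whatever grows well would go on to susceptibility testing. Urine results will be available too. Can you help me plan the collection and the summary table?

Your table can describe only the organisms you recover, so change the preparation before collecting. After treatment, a colonized stone may give just one or two colonies. A short grind can lose something like a quarter of positive stones, and keeping only good growth loses more. The table would then favor heavily colonized stones, whose organisms may differ.

Use a single bead-beating cycle, which appears to liberate more bacteria and yeast than it destroys. Put each weighed fragment in a reinforced tube with metal beads and 1 mL of sterile buffer, and run it for 15 seconds at roughly 8,000 rpm. Plate 10 µL apiece on blood and MacConkey agar, and allow 48–72 hours at 37°C in 5% carbon dioxide.

Identify every colony type, screen for contaminants using blanks and urine results, and test all credible isolates. Tabulate the percentage susceptible by species, with and without isolates at 100–1,000 CFU/mL, because their bearing on postoperative infection is unknown.

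The expected gain rests on little evidence, so grind matched portions of your early specimens and count the disagreements in each direction.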